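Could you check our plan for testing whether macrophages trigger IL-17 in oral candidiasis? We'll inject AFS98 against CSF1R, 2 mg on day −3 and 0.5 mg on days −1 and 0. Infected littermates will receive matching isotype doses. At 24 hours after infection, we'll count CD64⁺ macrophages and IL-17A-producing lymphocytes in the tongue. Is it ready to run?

Most people would worry about nonspecific effects of so much antibody, but your matched isotype group covers that. My concern is that both removal and counting depend on molecules whose selectivity was established in other organs. Different lineages can share those molecules locally, so one gets credit for another's behaviour. A genetic label for touch-sensing Merkel cells in skin, for example, can mark mostly other pressure-responsive cells in the mouth.

Your hidden population is the Langerin⁺ dendritic cell, which is CD64-high in the tongue. Expect fewer IL-17A producers, a result you would attribute to macrophage loss. Yet this four-day course largely eliminates those dendritic cells and leaves Langerin⁻ macrophage-like cells at about control numbers. Nobody knows why, and the evidence is thin enough to need checking in your mice.

Before starting, add Langerin and CD11b to subdivide the CD45⁺CD11c⁺MHCII⁺ gate, and drop the CD64 definition. Digest with 1 mg/ml trypsin, 2.4 mg/ml collagenase IV and DNase I for 45 minutes at 37°C, then compare bead-based counts of each subset between your groups.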